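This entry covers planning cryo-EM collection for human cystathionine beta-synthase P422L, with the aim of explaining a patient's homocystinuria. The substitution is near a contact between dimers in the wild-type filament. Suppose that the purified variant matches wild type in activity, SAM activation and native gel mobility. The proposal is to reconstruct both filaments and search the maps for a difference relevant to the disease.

Image P422L next to wild type before reserving a long session, and expect to process the variant as single particles.

1. Prepare both at identical concentration in identical buffer, with and without SAM. Matching lets you attribute differences to the substitution.
2. Check for precipitate, then take a few micrographs under collection conditions. Even when its biochemistry looks normal, ligand-free P422L shows only dimers and scattered tetramers, whereas wild type forms filaments.
3. Assess the SAM grids separately. The variant gains some short filaments but remains mostly dimers and tetramers, so tracing alone would hide the main difference from wild type.
4. Where free particles dominate, try dimer-sized blob picking first. Use a box 1.5–2 times the dimer's longest axis to leave room around it.
5. Add a larger pick to catch dimer pairs. Apply no helical symmetry, because these particles have no helical repeat.
6. Record the assembly difference as a lead on the patient's disease, since it might matter in cells. Allocate the main P422L collection to the free particles.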